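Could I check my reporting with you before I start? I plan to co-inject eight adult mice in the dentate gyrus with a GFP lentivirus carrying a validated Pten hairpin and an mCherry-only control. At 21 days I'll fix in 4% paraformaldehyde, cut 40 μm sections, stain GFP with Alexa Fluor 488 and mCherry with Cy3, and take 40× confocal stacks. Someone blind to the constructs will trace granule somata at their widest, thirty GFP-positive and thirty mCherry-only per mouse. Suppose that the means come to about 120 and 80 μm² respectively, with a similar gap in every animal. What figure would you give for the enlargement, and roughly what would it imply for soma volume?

You're measuring cross-sectional area, and 120 divided by 80 is 1.5. Treating the profiles as circles, that gives diameters of about 12.4 and 10.1 μm, a 22% increase. Could tracing in two different colours create that gap? The outline would have to shift by more than a micrometre all the way round, which is much more than the edge uncertainty in properly exposed 40× confocal images. Both populations also share the same tissue, so fixation shrinkage should largely cancel in the ratio.

If the somata grow proportionally in all directions, volume scales as area to the power 1.5, giving a ratio of about 1.84. That part is an estimate, because you haven't measured depth. For the confidence interval, use the eight paired mouse means, since the animal is your replicate.

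I'd report a 50% increase in soma cross-sectional area with Pten knockdown, from 80 to 120 μm², implying roughly 1.8 times the volume if shape is preserved.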